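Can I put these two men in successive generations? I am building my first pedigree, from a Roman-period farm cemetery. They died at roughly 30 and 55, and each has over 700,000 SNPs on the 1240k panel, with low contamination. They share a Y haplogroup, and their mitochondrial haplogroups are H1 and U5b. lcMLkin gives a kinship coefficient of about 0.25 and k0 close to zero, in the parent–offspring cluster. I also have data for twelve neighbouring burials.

Yes, record them as father and son.

The time to distrust an lcMLkin cluster is when both kinds of first-degree relationship are biologically possible. Its k0, the estimated portion of the genome sharing no allele by descent, can come out too high, so that a parent and child pass for siblings even with plenty of SNPs. Two adult men matching in both Y and mitochondrial lineages would call for segment analysis and windowed mismatch rates.

Your men carry H1 and U5b, so they had different mothers and cannot be full brothers. Father and son is the remaining first-degree relationship, and it matches both the Y result and k0. You can go straight on with the tree.

1. Draw the men one generation apart, leaving the order open for now. Do not assume that the 55-year-old is the father, since a man who dies at 30 can leave a son who lives much longer.

2. Compare each man's kinship with the other twelve people. Without inbreeding, the son is related to his mother's family and the father is not. An especially useful find would be an adult woman who is a first-degree relative of one man, shares his mitochondrial haplotype and is unrelated to the other. She would fit as the mother, identifying her relative as the son.

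3. Test the arrangement against the remaining relatives. For example, the father's full brother should be a second-degree relative of the son, while the son's full brother should be a first-degree relative of both men.

4. Look at runs of homozygosity, as you would for any pedigree. If the son's parents were close relatives, the father would also share DNA with the maternal family, weakening the reasoning in step 2.

5. If no relative settles the order, report "father and son, direction undetermined".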